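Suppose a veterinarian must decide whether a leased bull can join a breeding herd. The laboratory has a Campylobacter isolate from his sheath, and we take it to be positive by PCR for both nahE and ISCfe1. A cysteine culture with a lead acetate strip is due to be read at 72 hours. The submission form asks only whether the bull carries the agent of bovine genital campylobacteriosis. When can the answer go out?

We can work this out from how each result arises.

1. A strip blackens when hydrogen sulfide from the culture converts lead acetate to lead sulfide. Within Campylobacter fetus subsp. venerealis, blackening marks biovar intermedius.
2. Some intermedius isolates leave the paper white at 72 hours, and most of those darken it by five days. Biovar venerealis leaves it white throughout.
3. An early white strip therefore fits either biovar. To separate them, one reads it again on day five and tests any remaining negative by L-cysteine transporter PCR, where 714 bp indicates intermedius and 310 bp indicates venerealis.
4. The subspecies comes from different evidence. The nahE target identifies C. fetus, and ISCfe1 together with it identifies subsp. venerealis.
5. Both biovars cause genital campylobacteriosis, so every possible outcome of step 3 leads to the same diagnosis.

This veterinarian has asked only about carriage, which step 4 settles. Two more days of incubation could not alter the reply. Report now that the bull carries C. fetus subsp. venerealis.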